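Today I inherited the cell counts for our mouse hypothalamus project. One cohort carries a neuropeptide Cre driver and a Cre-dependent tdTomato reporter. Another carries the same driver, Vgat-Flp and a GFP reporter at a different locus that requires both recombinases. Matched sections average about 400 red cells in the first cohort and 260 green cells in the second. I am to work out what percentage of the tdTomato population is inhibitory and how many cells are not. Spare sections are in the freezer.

Above all, I need to measure transmitter identity inside the tdTomato animals. I will run Vgat in situ hybridisation on their spare sections, making sure the reporter remains detectable. For each mouse, the fraction is cells positive for both tdTomato and Vgat divided by all tdTomato cells. The remainder is the tdTomato cells lacking Vgat in those same sections.

It is tempting to write 65% and 140 cells, but that assumes every green cell would have been red in the other cohort. Different reporters can differ in sensitivity and leak. Any green cells outside the red population would raise my percentage and lower my remainder, however consistent the mice are. In flies, such discrepancies can apparently be large, but the evidence is limited and gives me no correction for mice.

If we want to treat the green cells as a subset, I have four further jobs.

First, I will count the parent and the intersections for the major transmitter classes here, including a glutamatergic one, at matched ages, section levels and imaging settings. Having 260 come in below 400 does not show containment.

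Second, I will add the intersections together. An excess over the parent beyond counting error means overlap, outside cells or both. A matching total could still hide extra cells balanced by missed ones.

Third, I will probe for Vgat in each intersection, to measure purity in the inhibitory one and overlap in the others. If exclusive classes still outnumber the parent, I should suspect outside labelling. Scaling 260 by purity would not help, since an inhibitory cell can still be an outsider.

Fourth, I will compare cell positions, projections and brightness, and examine controls missing each recombinase for leak.

Until the hybridisation is scored, my table gets separate counts with genotype, spread and number of mice. I will name each population after its drivers and note that outside cells could contribute to any behaviour later linked to the intersection.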